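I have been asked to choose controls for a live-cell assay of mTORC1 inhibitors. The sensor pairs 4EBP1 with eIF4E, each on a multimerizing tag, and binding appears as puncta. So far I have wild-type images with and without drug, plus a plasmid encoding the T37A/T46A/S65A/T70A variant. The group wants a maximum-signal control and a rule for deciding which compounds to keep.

The available variant cannot be trusted for either purpose. Its puncta still rise with mTORC1 inhibition, so it would understate the maximum and make me discard real inhibitors. Compounds that increase both signals stay in for phospho-S6K and phospho-4EBP1 blots.

For constitutive puncta, I will also turn every remaining serine and threonine into alanine. Substituting alanines for RAIP is another, less established route. Not every lab sees the same behavior, so I will compare vehicle with Torin1 for each construct at similar expression, accepting only an equally high pair.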